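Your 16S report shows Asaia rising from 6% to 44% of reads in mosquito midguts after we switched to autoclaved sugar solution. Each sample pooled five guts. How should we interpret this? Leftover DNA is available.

Asaia now makes up more of the reads, but that doesn't yet show there is more of it per gut. My best guess is that autoclaving removed bacteria arriving in the sugar, leaving resident Asaia with a larger share. Unchanged Asaia with a roughly twelvefold fall in everything else would give this result. Real expansion is also plausible, as is a cohort difference.

The leftover DNA can settle most of this:

1. Run Asaia-specific and total bacterial 16S qPCR on each pool, in triplicate with standard curves. Normalise to a single-copy mosquito gene, and check a tenfold dilution for inhibition.
2. Compare the loads. Steady Asaia with a lower total means other bacteria declined, while higher Asaia copies mean real expansion. If you have no specific assay, total copies multiplied by the Asaia read fraction gives a rough estimate.
3. Include extraction blanks if available, because reagent contaminants distort percentages when bacterial loads are low.

Check the individual pools too. One heavily colonised gut can dominate a pool of five, and each pool counts as only one replicate.

To attribute the change to the sugar, split one cohort between autoclaved and untreated solution, with at least three cages each, and sample at the same age and feeding state. Adding a filter-sterilised group separates the effect of sterility from changes caused by heating the sugar.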